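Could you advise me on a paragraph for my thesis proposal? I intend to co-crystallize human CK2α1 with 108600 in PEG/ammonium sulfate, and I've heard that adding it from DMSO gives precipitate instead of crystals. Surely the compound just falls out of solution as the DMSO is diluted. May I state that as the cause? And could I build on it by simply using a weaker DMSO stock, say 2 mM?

You can state the effect, but offer your explanation only as a possibility. Although 108600 is soluble in DMSO, that stock leaves these CK2α1 drops heavily precipitated and without crystals. The compound may well come out on dilution, but DMSO could instead be precipitating the protein. In that case, the same volume of a 2 mM stock would deliver just as much of the offending solvent, so I wouldn't base the project on it.

There is already a formulation that produces thin plates, high-resolution diffraction and inhibitor in the ATP site. Plan around that.

1. Mix a solvent of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0.
2. Take up solid 108600 in it at 10 mM.
3. On a cover slide, combine 1 µl of 10 mg/ml protein with 1 µl of reservoir, made of 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.
4. Add 0.2 µl of stock to reach approximately 0.9 mM.
5. Grow by vapor diffusion at 20 °C and verify the ligand in an omit map.

If you want evidence about the cause, set two extra drops at your working volumes. One gets the DMSO inhibitor stock with buffer replacing the protein, and the other gets protein and plain DMSO. Compare them with a ligand-free drop immediately and a day later. Precipitate without protein implicates the compound, while extra precipitate with plain DMSO implicates the solvent acting on the protein. Neither outcome would show that Cremophor micelles explain the rescue.

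For the proposal, write: "Because a DMSO stock gives precipitate and no crystals, possibly through loss of inhibitor solubility, 108600 will be added in a Cremophor EL, ethanol and PEG 400 mixture."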